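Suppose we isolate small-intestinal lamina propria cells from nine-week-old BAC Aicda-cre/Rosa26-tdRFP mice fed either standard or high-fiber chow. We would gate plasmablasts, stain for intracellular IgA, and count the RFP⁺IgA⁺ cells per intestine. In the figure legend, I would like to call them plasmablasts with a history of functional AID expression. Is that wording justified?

**Best answer:** Yes. Class switching to IgA requires AID, so these cells or their ancestors must have made the working enzyme.

Aicda fate mapping becomes misleading when the permanent label is the only evidence that a cell is a memory cell. With the BAC driver and Rosa26-LacZ, young unimmunized mice have roughly equal labeling in splenic transitional T2 cells and mature B cells. Not every lab gets the same result, so anyone defining memory that way should check transitional cells in their own colony and demand further evidence if many are labeled.

Your claim rests on the isotype as well as the color. Even if a cell's ancestor turned on RFP during development, the lineage still needed functional AID to switch. Your legend also makes no claim about when that happened, so no measurement of transitional labeling could change it.

Count the RFP⁺IgA⁺ plasmablasts in both diet groups and use the legend as written.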